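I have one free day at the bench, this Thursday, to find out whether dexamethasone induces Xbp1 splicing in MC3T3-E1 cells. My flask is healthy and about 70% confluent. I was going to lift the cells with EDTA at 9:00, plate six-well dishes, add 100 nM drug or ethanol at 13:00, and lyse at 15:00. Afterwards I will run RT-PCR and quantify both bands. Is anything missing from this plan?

Plate on Wednesday before 13:00, so that the cells have a full 24 hours before you add dexamethasone. They double roughly daily, so seed sparsely enough to avoid confluence.

Your present schedule puts lysis six hours after plating, when these cells show their strongest splicing from the passage itself. Even healthy, untreated wells would give a clear spliced band. The response follows attachment and spreading, so lifting with EDTA offers no protection, and it fades to baseline by the next day. Your ethanol wells would reveal the raised background, but the apparent induction would probably shrink and a weak effect could vanish.

On Thursday, lyse drug and ethanol wells side by side. Start a positive control of 2 mM DTT six hours before lysis, seeding that well by 9:00 on Wednesday. Amplify across the 26-nucleotide intron and report S/(S + U), using the spliced and unspliced band intensities, for controls as well as treated wells.

Also sample a subconfluent dish last handled on Tuesday. If the ethanol wells show more splicing than that dish, allow longer recovery next time.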